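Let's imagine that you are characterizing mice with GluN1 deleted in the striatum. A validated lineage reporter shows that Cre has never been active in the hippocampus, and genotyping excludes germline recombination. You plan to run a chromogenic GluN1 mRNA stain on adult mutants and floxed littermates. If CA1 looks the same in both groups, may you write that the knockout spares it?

Yes, you may. Remember when a reassuring stain needs backing up: Cre has been active in the region. In adult Cre-positive CA1 of one line, staining with one probe looks close to normal while about half the pyramidal neurons lack detectable spontaneous NMDA currents.

But look at the history of our cells. They have never had active Cre, and they did not inherit a recombined allele. There is no deletion for the stain to hide. You need no recordings, so show the sections alongside the reporter and genotyping evidence, and call CA1 spared.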